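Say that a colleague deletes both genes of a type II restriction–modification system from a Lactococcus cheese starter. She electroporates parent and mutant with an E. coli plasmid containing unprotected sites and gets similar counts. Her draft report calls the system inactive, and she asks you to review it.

Repeat the comparison with a mutant lacking only the endonuclease, and divide its transformants per microgram by the parent's. Deleting a methyltransferase can unleash a methylation-dependent nuclease, so similar counts might reflect one barrier replacing another.

Before relying on the existing mutant, she should transform it with equal amounts of plasmid from itself, the parent and E. coli. If its own clearly outdoes the parent's, she should test whether restoring the methyltransferase helps, against an empty-vector control. Meanwhile, replace "inactive" with "no net change in transformation".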